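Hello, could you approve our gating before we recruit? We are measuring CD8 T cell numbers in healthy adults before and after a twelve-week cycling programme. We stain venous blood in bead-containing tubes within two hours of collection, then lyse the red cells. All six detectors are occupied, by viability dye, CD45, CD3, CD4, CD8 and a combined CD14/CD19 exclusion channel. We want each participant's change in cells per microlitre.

CD8 T cells can acquire CD14 through contact with myeloid cells in places such as the liver, or during culture. Excluding CD14 there can discard genuine, highly functional T cells, although labs differ on how many, and the fraction needs checking locally. You are staining fresh blood, where such cells are very scarce. Your combined exclusion channel is appropriate, so keep the panel as it is.

Draw a lymphocyte scatter gate and select singlets, followed by live CD45-positive cells. Remove the CD14/CD19-positive events, then take those that are CD3-positive, CD8-positive and CD4-negative. Count the beads separately, before applying any cell gates.

For cells per microlitre, divide CD8 events by bead events, multiply by beads per tube, and divide by the microlitres of blood stained. Subtract each participant's baseline from their final value.

Collect both samples at the same time of day and after similar rest, since recent exercise shifts circulating lymphocyte counts. Keep instrument settings and gates consistent between visits. You can go ahead with recruitment.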